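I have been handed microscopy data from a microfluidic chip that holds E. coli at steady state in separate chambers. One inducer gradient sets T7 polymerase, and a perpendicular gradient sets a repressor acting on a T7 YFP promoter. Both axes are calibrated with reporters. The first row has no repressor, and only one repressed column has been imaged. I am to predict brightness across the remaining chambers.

Polymerase varies along the fully repressed edge, so that edge should brighten too. Copying one column's floor would miss this leak, which extra repressor cannot remove.

I'll fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is repressor and x is polymerase divided by the core's activation constant. The unrepressed row fixes that constant, background β, maximum α and exponent m. The column gives K_R, n and this operator's δ = (floor − β)/x. Imaging another column will test whether floor minus β scales with x.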